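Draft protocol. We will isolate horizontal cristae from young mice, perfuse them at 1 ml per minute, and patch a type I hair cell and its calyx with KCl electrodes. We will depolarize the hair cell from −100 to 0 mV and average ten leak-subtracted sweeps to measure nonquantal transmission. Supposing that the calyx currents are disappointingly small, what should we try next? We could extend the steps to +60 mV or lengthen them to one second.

Comments. Both options push harder on an electrode whose filling can itself excite the cell next door. Harsh commands strain seals, and once a seal goes, the electrode can dose that neighbour directly. Adjusting a protocol until the response improves may therefore select for broken recordings.

With your arrangement, seal loss gives time-locked, graded calyx currents with fast and slow phases, probably because positive steps expel K+. An apparent rescue of transmission could mean that the hair cell has been lost. Try stronger steps only while confirming, block by block, that it is still there.

1. Examine the hair cell current before leak subtraction. Expect a resistance above roughly 100 MΩ. About −10 nA at −100 mV suggests an open pipette.
2. Interleave ±10 mV steps around −100 mV, and require membrane capacity transients.
3. Raise the command gradually, requiring nonlinear activation and tails in the sweeps you will average.
4. Look for supporting signs of artifact in the calyx: equal jumps at onset and offset, and a slow time constant within about 10% of its own after a +10 mV step.
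5. Discard every block that fails the hair cell checks, however good its calyx response looks.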